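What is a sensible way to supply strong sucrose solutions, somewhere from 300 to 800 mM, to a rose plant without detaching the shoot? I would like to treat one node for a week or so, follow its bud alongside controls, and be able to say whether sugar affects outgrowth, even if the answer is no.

A protected cotton wick is the usual first choice, but at these strengths evaporation makes sugar crystallize along it. This is known for 'Radrazz' near 18°C and 70% humidity, and worth anticipating in your roses. Its effect on delivery is an open question, which clouds a "no."

Feed through the leaf's central stalk, the rachis. Leave only the two lowest leaflets, immerse the freshly cut tip, and keep it submerged. Supply roughly 3% of the sucrose as ¹³C-sucrose. Before accepting a negative, confirm stem enrichment on days four and eight against rachis-fed water controls.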